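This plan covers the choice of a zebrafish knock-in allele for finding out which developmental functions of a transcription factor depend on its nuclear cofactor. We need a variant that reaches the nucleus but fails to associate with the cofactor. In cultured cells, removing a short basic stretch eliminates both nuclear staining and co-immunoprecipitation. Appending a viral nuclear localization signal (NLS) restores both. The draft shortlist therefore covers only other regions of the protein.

The basic stretch goes back on the shortlist. An appended NLS might replace it in binding, even from a distant position, so trusting the rescue could discard the allele we need.

Before making fish, we will align the stretch to the four-residue classical monopartite NLS core. Importin depends on positions one, two and four, so we will change only position three, adding no extra signal. One variant will carry alanine and another a milder replacement, borrowed from a poorly binding nuclear paralog if available. We will image both and compare their co-immunoprecipitation with wild type and the deletion.

A variant that stays nuclear and loses association becomes our knock-in candidate. For support, we will convert each candidate NLS in the paralog to our motif, verify unchanged localization and look for gained association, although failure would say little. If both variants still associate, we will screen other regions while leaving the motif's role unresolved.

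This strategy rests on thin evidence from overexpressed proteins, and the replacement explanation is untested. We will recheck localization and association in embryos before interpreting phenotypes.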